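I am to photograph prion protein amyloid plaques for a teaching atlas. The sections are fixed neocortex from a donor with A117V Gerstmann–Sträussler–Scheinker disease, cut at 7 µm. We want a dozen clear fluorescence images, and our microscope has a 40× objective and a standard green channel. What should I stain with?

I would normally reach for pFTAA, which means relying on one probe for a protein that aggregates in several forms. Such probes can overlook a form that lacks their binding site. That is a real danger in F198S cerebellum, where pFTAA and HS-84 can leave thioflavin S-positive cores black and brighten a rim, probably amyloid-β. An atlas made that way would illustrate the wrong deposit.

For that to affect me, my plaques would have to be a form that the dye misses. But they are A117V plaques in neocortex, precisely the variant and region that both dyes are known to label. I will use pFTAA by our routine method, set the exposure below saturation, and take the twelve images in the green channel.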